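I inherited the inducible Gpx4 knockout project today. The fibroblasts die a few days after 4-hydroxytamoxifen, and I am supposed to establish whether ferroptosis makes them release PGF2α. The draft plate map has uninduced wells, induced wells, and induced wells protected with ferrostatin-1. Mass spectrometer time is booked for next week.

What would I conclude if the protected wells matched the uninduced ones? Ferrostatin-1 can depress ordinary prostaglandin production. If deletion doubled output and the drug halved it in any cell, I would see a perfect apparent rescue with the doubling untouched. The protected wells therefore need their own reference, uninduced cells given ferrostatin-1.

I will add that group and wells holding only medium, keep serum and timing identical, and count live and dead cells. Comparing the two uninduced groups will show how much basal suppression we have, provided both are quantifiable.

Then I will calculate the induced-to-uninduced ratio with and without the drug, and test the interaction by two-way ANOVA on log concentrations. I need the ratio to fall clearly, to about one. If it barely changes, dependence remains open.

To write "release," I also need induced wells to exceed both uninduced wells and bare medium, since dead cells stop removing the oxylipins that medium contains. Even then, I cannot say that death is required, because the drug also blocks peroxidation.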